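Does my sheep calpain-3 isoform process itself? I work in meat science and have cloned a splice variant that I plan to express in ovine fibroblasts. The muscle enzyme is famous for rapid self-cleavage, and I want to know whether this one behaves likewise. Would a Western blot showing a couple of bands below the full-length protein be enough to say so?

Blot a catalytic cysteine-to-serine mutant of that exact variant beside the wild type, in the same fibroblasts. Smaller bands alone are not enough, because a calpain can be fragmented without using its own active site. Human hMp84, another calpain-3 variant, gives much the same fragments in melanoma cells whether it is active or inactive, probably through the action of other proteases. For your sheep variant, treat the origin of fragments as open.

Locate the catalytic cysteine in your own isoform, mutate it and sequence the construct. This removes activity while leaving cleavage sites available. Transfect empty vector, wild type and mutant in parallel. At 24 hours, collect attached and floating cells separately and keep both, in case the active enzyme detaches cells. Run everything on one gel, check loading, and compare the full-length bands and fragments.

Bands found only in the wild type depend on its activity, either directly or through any cell death it causes. Report those as activity-dependent, and exclude all bands shared with the mutant from your claim of self-processing.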